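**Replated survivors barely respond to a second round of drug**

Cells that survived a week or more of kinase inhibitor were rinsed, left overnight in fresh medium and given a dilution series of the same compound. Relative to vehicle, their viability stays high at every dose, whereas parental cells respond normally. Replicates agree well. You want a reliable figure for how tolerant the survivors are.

The usual first move is to raise the top dose, but that cannot repair a control whose kinase is still off. Inhibition can outlast rinsing, depressing the vehicle signal and inflating every value divided by it.

1. Repeat your exact rinse and replating. Collect lysates on days 0, 1, 3, 7 and 15, and at dosing and readout.
2. Blot the phosphorylated and total target, including untreated parental cells and survivors maintained on drug. ERK and AKT are unreliable substitutes because other receptors can reactivate them.
3. With r as phospho/total signal, calculate recovery as (r_washed − r_on-drug)/(r_parental − r_on-drug).
4. Rechallenge as soon as recovery approaches 1, alongside parental, on-drug and freshly rinsed cells. Avoid extra waiting, since tolerance also fades.
5. Report change from starting cell counts beside percent of vehicle. Growth-rate correction alone relies on the same doubtful control.

Evidence for this carryover is narrow, and its effect on viability is unquantified. Until your blots show recovery, state the time since rinsing and note that the target may have remained suppressed.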